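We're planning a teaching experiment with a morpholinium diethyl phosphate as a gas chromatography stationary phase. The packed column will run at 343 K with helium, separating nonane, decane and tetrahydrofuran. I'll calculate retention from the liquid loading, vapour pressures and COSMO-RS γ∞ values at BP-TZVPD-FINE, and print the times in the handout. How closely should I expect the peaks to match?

You are asking a single high-level calculation for absolute numbers across two kinds of compound. A model's most refined setting may be excellent for one kind and poor for another, probably because refinement leaves its more basic approximations in place.

In your case that means better quantum chemistry feeding a still approximate interaction model. For this anion, FINE usually handles cyclic ethers well but can make alkane γ∞ about ten times too large. Retention by dissolution varies inversely with γ∞, so tetrahydrofuran should be near its printed time, while the alkanes' net retention could be longer than predicted by tenfold or more, even twenty- to thirtyfold for decane, since the error grows with chain length. Students might blame their columns.

Keep FINE for ethers, alcohols and ketones, but recalculate the alkanes at BP-SVP-AM1, using AM1 geometries and BP/SVP COSMO single points for the ions too. Although it is the cheapest level, it tends to be closest for hydrocarbons. Its γ∞ runs low, so peaks may come somewhat earlier than it predicts, and BP-TZVP would miss further that way. Because other groups' results are mixed, inject all three compounds beforehand, compare the three levels by ln(predicted/measured) for each family, and print your measured times.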